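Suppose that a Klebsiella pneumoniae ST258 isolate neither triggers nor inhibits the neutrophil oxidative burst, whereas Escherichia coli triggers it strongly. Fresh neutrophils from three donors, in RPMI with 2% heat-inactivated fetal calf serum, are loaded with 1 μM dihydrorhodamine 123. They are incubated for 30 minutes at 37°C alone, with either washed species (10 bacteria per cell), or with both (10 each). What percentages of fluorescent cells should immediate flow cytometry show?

Let's start with what we measure: the burst oxidises dihydrorhodamine to fluorescent rhodamine 123, which stays in the cell. We set our gate on the dye-loaded neutrophils incubated alone.

Could the bacteria kill enough cells to mimic a weak burst, particularly at 20 per cell in the mixture? We would need a large share to die or leak their dye within 30 minutes. With fresh neutrophils and washed bacteria at these ordinary doses, that is unlikely unless the E. coli is strongly haemolytic, and nothing here suggests that.

We might also wonder about heat-inactivated serum, which supplies no complement opsonisation. That could lower the height of the response, but we are given that E. coli triggers strongly, and the serum is the same in every tube. Klebsiella that barely engages the cells should not compete much with it either.

So, as rough estimates, we expect about 1 to 5% fluorescent cells with neutrophils alone, and much the same with Klebsiella. E. coli should give a clear majority, perhaps 60 to 90% depending on the donor, and both species together should match that donor's E. coli value. The mixture is our informative tube, because a Klebsiella that inhibited the burst would pull it down.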